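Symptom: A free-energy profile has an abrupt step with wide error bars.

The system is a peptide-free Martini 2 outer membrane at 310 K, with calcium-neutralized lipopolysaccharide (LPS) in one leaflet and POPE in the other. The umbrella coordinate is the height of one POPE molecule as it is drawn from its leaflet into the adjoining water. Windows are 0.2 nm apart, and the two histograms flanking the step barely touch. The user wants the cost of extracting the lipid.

Likely cause: There are too few samples between two windows, so their relative free energy is poorly determined.

Martini 2 LPS can suffer from a deeper problem when a bias drives calcium out of a patch. The sugars, ions and water there can freeze, especially with polymyxin bound, and such runs need density maps and phosphate fluctuations for every window before their profiles are compared. Here, however, the restraint acts on a phospholipid leaving the opposite face. The LPS keeps its calcium and carries no peptide, so neither trigger is present. Treat the step as an ordinary sampling gap.

Remedy:

1. Plot all the histograms on one axis and note every interval with little or no overlap.

2. Add a window in the middle of each gap, giving a local spacing of 0.1 nm. Start it from an equilibrated neighbor. If the lipid slides away from the missing interval, use a stronger spring for that window.

3. Run the new windows as long as the old ones, and discard the initial period during which the coordinate is settling.

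4. Recombine all windows with the weighted histogram analysis method, supplying the correct center and force constant for each.

5. Estimate errors with a bootstrap that accounts for time correlation. Compare profiles from the first and second halves of production, and extend the runs if they disagree.

6. Confirm that the curve levels off once the lipid is fully in water, and that the lipid stays clear of the membrane's periodic image.

7. Report the difference between that plateau and the minimum as the extraction cost, with its uncertainty.

If the step persists where the tails lose contact with the leaflet, sample that region for longer, because detachment and reattachment can be slow.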